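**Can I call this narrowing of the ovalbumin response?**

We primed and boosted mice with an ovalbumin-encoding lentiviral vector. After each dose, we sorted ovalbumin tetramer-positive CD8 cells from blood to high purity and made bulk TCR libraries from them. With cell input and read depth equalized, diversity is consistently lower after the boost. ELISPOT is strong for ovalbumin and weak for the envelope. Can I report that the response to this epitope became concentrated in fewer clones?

Yes. Attribution becomes a problem when libraries come from total blood T cells, where the vector preparation alone can reduce diversity about as much as the vaccine, whatever ELISPOT shows. That design needs sequenced empty-vector controls.

Your libraries came from tetramer-positive cells, so clones responding to the particle or to production residues were largely excluded before sequencing. Go ahead with your paired comparison of diversity after priming and boosting, treating each mouse as a replicate, and report narrowing among the blood CD8 cells that recognize this epitope.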